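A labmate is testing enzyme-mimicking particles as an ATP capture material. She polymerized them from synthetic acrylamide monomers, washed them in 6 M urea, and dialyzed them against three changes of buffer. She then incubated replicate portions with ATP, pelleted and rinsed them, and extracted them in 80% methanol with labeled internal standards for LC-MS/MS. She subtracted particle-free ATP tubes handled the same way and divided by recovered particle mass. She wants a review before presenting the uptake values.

Her subtraction is appropriate. The workflow resembles one used for recombinant proteins, where an ATP-only blank can fall short. A protein may pick up ATP and ADP inside the expression host and hold on to them through denaturation and dialysis. Its starting content then has to be measured in a portion that never received ATP.

These particles were made from synthetic monomers, and no step before the incubation exposed them to cells or nucleotides. They have no inherited ATP to account for. The background that matters is free ATP surviving the rinses, which her particle-free tubes are there to estimate.

She should keep her formula, in which uptake = (moles of ATP in the particle extract − moles in the ATP-only extract)/grams of recovered particles. Using recovered mass is correct because some material is lost at each spin. She can present the mean with its replicate uncertainty and state the rinse conditions, noting that ATP released during rinsing makes the value a minimum. No further control is needed for this claim.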